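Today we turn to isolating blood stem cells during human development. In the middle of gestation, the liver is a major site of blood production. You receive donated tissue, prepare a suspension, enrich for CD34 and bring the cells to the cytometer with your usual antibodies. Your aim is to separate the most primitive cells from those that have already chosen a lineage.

The tempting move is to put all your lineage antibodies in one color and discard whatever lights up. After all, in postnatal marrow we think of CD66c as marking a few granulocyte-bound progenitors. But in liver at 16 to 22 weeks after conception, CD66c is spread widely across CD34+ cells. So is CD33. Either could label more than half, and your stem cells may go into the waste with them.

So look before you discard. Give every lineage antibody its own color in a trial stain. Add CD34, CD38, CD45RA, CD90 and CD49f, plus CD201 and GPI-80 if you can. Block Fc receptors, and stain adult blood mononuclear cells to judge brightness. However beautifully those separate, they cannot establish specificity in fetal cells. Your cutoffs come from fluorescence-minus-one tubes of fetal material, where the bulk of the fully stained population may lie above the line.

Now rescale with asinh of intensity over a cofactor, chosen so that background doesn't split. Put the same number of live singlets from each sample into a common UMAP, and make sure no fetal cluster belongs to just one donor. Find the CD34-positive, CD38-negative, CD45RA-negative territory where the stem markers meet, and color it by each lineage marker. Confirm what you see on every donor's dot plots. For a smear, give intensity along with percentage.

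Here is the number that matters most: what fraction of your phenotypic stem cells would each exclusion remove? Unless it is negligible, leave CD66c and CD33 out. Read the ingredients of commercial cocktails too.

Then budget for your smallest gate, perhaps the double negatives, counted directly because these markers may travel together. Multiply its frequency by viability, CD34 purity and recovery, and divide your desired event count by that product.

I should add that the evidence is thin and descriptive, and does not show that CD66c-positive cells engraft. That requires sorting and transplantation. If you distrust the stain, revisit titration and unmixing and try another clone. For any other age, clone or source, measure again.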